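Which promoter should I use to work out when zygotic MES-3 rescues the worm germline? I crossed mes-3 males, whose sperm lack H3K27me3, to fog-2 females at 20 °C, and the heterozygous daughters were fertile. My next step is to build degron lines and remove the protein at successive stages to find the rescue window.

Hold off on cloning, because you haven't demonstrated rescue. This sterility reportedly needs mes-3/+; fem-2(ts) mothers, and with them even heterozygous daughters are mostly sterile. Your mothers may simply be unsensitized.

Alongside your cross, use mes-3(bn35)/hT2-GFP; fem-2(b245ts) females raised at 24 °C from parents shifted as L4s. Mate them to homozygous or heterozygous stock males, keeping fathers, matings and offspring at 15 °C. Compare sterility within each offspring genotype. Evidence for the background requirement is thin, so then test feminizer and rearing temperature separately before crediting zygotic MES-3.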